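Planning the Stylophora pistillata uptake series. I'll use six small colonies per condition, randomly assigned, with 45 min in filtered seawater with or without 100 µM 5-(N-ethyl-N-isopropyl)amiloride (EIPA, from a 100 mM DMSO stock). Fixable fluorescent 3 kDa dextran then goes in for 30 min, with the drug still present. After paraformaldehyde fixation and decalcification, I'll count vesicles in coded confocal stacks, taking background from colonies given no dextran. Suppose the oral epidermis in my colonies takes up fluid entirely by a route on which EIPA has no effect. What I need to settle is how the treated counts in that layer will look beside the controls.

If the oral epidermis uses only an EIPA-insensitive route, treated colonies should contain about as many labelled vesicles there as controls. Could the solvent lower the count anyway by disturbing membranes? Diluting 100 mM stock to 100 µM leaves 0.1% DMSO for 75 min in total. Appreciable membrane disruption generally takes concentrations of a few percent or more, so this exposure is unlikely to shift counts noticeably, although adding 0.1% DMSO to the controls is an easy match. Fixation, decalcification and blind counting are the same for both groups. The expectation holds: treated and control counts in that layer should overlap, both above the dextran-free background, with ordinary scatter between colonies.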